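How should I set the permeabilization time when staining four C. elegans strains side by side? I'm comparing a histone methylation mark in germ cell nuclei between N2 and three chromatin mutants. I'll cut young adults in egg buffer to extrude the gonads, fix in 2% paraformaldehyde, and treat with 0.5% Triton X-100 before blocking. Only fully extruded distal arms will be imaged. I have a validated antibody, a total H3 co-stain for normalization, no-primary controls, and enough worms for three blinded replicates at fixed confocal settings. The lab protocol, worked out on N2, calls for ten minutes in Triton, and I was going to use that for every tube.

A permeabilization time developed on N2 would transfer poorly if the mutants presented a different barrier to antibody. In intact worms that is a real possibility, because the cuticle dominates access and can vary with genotype. Here the animals are cut open and only fully extruded distal arms are imaged, so the cuticle is out of the path. What remains is the thin basement membrane, sparse sheath coverage and the cell and nuclear membranes. Ten minutes in 0.5% Triton is an ordinary treatment for such tissue after 2% paraformaldehyde, and nothing stated suggests that chromatin mutations would change how detergent dissolves its lipids.

The mutants could have smaller gonads or different numbers of germ cells. However, the distal arm is only tens of micrometres across, and detergent diffuses over that distance quickly compared with the incubation. Overextraction is also unlikely to separate the strains, since histones are bound in chromatin and have already been crosslinked.

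Altered chromatin compaction is a more plausible influence, as it might change epitope accessibility. Longer Triton treatment would do little about that, because it acts mainly on membranes. The total H3 co-stain is the relevant control, reporting antibody access and histone content in the same nuclei. The two epitopes need not respond identically, but the ratio should absorb much of any general staining difference, and poor penetration would show up as weak or patchy H3. No-primary controls cover autofluorescence and nonspecific secondary binding, while three blinded replicates at fixed settings address tube variation and observer bias.

Optimising the time separately for each strain would consume worms and make processing differ with genotype, so that a change in the methylation signal could then be attributed to either. A preliminary time course has no specific problem to resolve, given that the barrier most likely to vary has been removed and access is already monitored within each sample.

Use the lab's ten minutes in Triton for every tube, and stain the four strains side by side as planned.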